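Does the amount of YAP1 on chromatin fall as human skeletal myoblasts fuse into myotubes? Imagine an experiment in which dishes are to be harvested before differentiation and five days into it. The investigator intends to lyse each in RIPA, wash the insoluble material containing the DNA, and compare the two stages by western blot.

This design needs one addition, which is to crosslink the cells before lysing them. RIPA extracts YAP1 from the chromatin pellet of cultured human muscle cells, so a faint myotube band would say little about differentiation. The reversible crosslinker DSP holds the protein through the washes.

At either stage, rinse a 10 cm dish and add 6 mL of 1 mM DSP in PBS. Allow 30 minutes at room temperature, then another 15 after adding 180 µL of 1 M Tris pH 8.0. Extract, wash and sonicate the pellet, and free the YAP1 with DTT in sample buffer. Some of it may have been caught without ever being bound, so demonstrating binding takes a nuclease digest with a mock control, together with ChIP-qPCR.

Movement to the cytoplasm can be followed by ordinary fractionation, which preserves nuclear YAP1 in several human and mouse cell types. Outcomes vary by laboratory, so check against immunofluorescence and try DSP if nuclear staining accompanies a mainly soluble band. For the washed pellets, crosslink at both stages and carry a DSP-free control for each.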